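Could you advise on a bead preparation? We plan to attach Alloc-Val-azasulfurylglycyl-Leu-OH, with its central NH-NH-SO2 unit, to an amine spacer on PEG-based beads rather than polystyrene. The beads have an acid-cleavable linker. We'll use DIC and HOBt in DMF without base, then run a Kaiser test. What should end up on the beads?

Your plan trusts a chemical treatment to do a single job on a delicate molecule. Such treatments can also transform the molecule itself, leaving less of the form you wanted. Analysts meet this with the coloured radical DPPH: the water-rich chromatography gradient meant only to separate it also reduces it, shrinking its peak.

Your treatment is acid activation, and the weak point is the sulfonyl-bound hydrazide NH, probably because it loses its proton. Such fragments can transfer mainly their first residue, and omitting base is no safeguard. Evidence covers one peptide family, so on your support this is a suspicion, but beads bearing just Alloc-Val would pass the Kaiser test.

Cleave a pilot sample and look by LC-MS for a product 207 Da below target. For the batch, I'd block that nitrogen at the tert-butyl ester stage with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4). Free the acid with TFA, couple, and cap. Only then remove Fmoc with 20% piperidine, which leaves the nitrogen available for alkylation.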